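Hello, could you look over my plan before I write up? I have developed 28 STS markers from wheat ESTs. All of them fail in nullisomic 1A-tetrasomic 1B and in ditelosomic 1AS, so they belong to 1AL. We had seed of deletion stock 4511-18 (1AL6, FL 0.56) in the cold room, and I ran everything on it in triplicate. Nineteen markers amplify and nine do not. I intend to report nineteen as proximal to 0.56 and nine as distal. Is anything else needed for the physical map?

Yes, you need two more deletion lines before placing those nineteen. Your particular stock is known to keep some sequences that are missing from 1AL3, even though 1AL3 breaks farther out, at 0.61. Any of your nineteen could therefore lie in the last 39% of the arm. The value 0.56 describes a chromosome under the microscope, but your primers will find their target wherever it survives in the nucleus. Your triplicates and arm controls cannot distinguish these possibilities.

Here is what I would do.

First, order 1AL3 and 1AL1 (0.17). Run all 28 markers on both, alongside Chinese Spring, and add a handful of established markers spread across the distal region. One distal control could easily behave as expected and falsely reassure you.

Next, tabulate the results in the order 1AL1, 1AL6, 1AL3. Reading from left to right, a marker should never disappear once it has appeared. Look especially for a band in 1AL6 followed by a blank in 1AL3.

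Repeat any such cases. If several hold up, drop 0.56 from your map and read the stock's records. You will find that it also has a 2BS deletion. The retained material may have moved to another chromosome, but nobody should state that as fact.

Then bin with 1AL1 and 1AL3, provided they nest. Markers that both retain go between the centromere and 0.17. Those that only 1AL3 retains go in 0.17–0.61, and those that both lack go in 0.61–1.00.

Finally, compare your bins with genetic positions or the order of rice orthologues, allowing for occasional disagreement.

If you must write now, describe the nine as probably distal, without making them a sub-bin, and the nineteen as "1AL, bin unresolved". I cannot predict how many will move. Little has been published on this, and your seed lot may differ, which your table will help you judge.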